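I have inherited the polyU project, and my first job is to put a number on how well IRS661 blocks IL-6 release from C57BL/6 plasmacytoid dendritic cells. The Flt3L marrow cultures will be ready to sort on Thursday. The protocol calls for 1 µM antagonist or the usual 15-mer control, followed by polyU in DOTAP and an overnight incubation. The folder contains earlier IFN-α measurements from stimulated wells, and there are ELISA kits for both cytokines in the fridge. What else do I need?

Each ELISA value will reflect everything that stimulated the well, including any contribution from the control oligo. At 1 µM, this 15-mer can induce both cytokines unaided and boost polyU-driven IL-6, which would flatter IRS661. The old measurements cannot reassure me, because agonist-driven IFN-α can look normal throughout.

I will order two scrambles of IRS661, preserving its 20-base length, composition and full phosphorothioate backbone, while removing the 5′ inhibitory motif and creating no CpGs or guanine runs. Every oligo goes in at 1 µM. Vehicle and each oligo will be tested with medium, DOTAP alone and polyU in DOTAP, and I will run both ELISAs on everything.

The evidence is thin for scrambles too. I will keep one only if, across independent cultures, it stays at baseline without polyU and closely matches vehicle with it. After subtracting unstimulated vehicle, I will calculate 1 − (IRS661 / vehicle), then substitute the scramble as the reference. If the answers differ, the control is influencing my estimate.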